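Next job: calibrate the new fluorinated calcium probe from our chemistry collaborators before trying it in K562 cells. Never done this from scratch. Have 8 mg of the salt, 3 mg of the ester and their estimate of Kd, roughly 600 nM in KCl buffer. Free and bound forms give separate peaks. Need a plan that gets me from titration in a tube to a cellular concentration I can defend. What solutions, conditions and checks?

Measure Kd under cytosol-like conditions with the salt, then check it in lysate before spending the ester. Free calcium equals Kd times the bound/free area ratio. Make a roughly 10 mM salt stock in plastic and quantify it against a fluorine standard, since weighed salts contain water. At 0.2–0.3 mM in 0.55 mL samples, you should have enough for dozens of tubes.

Use 115 mM KCl, 10 mM NaCl and 20 mM HEPES, pH 7.2 at 37 °C, with D2O in a capillary. Prepare matched solutions containing probe and either 10 mM EGTA or 10 mM CaEGTA, and mix them for about ten points spanning 50 nM to 5 µM, plus calcium-free and saturated endpoints. Check every pH, because a 0.1 unit error shifts free calcium by about 60%. Calculate free calcium with MaxChelator, allowing for what the probe binds, and verify the upper points with a calcium electrode, since EGTA buffers poorly there.

Measure both T1 values, wait five times the longer between scans, and fit bound fraction against free calcium in three independent titrations. Repeat key points with 1 mM free magnesium, at pH 6.8 and 7.6, and in concentrated K562 lysate. If protein shifts Kd, use the lysate value. Running 5FBAPTA alongside is a good check on your buffers.

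Dissolve the ester at 10 mM in dry DMSO and freeze single-use aliquots. Try 5–20 µM for 30–60 minutes in serum-free medium, then wash and allow 30 minutes for hydrolysis. Pilot on a small scale, since an NMR sample may need 50–100 million cells. Check viability, supernatant for leakage, and an extract for incompletely hydrolysed ester.

Finally, confirm that ionomycin with calcium, and with EGTA, drives the signal to each extreme. At a resting 100 nM, expect only about 14% bound, so that peak limits precision. Agreement at two loadings and with fura-2, with Kd and area errors propagated, makes the number defensible.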